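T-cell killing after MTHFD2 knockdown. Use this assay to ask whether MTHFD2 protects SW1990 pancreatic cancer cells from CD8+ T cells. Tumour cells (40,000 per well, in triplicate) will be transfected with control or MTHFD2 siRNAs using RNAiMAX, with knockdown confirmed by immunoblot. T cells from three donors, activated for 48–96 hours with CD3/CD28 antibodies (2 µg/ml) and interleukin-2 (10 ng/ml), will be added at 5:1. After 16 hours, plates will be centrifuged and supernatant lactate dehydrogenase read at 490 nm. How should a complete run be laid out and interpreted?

Lactate dehydrogenase escapes from any cell whose membrane fails, so the signal combines killed tumour cells, spontaneously dying tumour cells, dying T cells and enzyme in the serum. With 200,000 activated T cells per well, their contribution can be substantial. MTHFD2 knockdown may also change tumour cell number, viability or enzyme content, so each siRNA needs its own reference wells.

For each siRNA, plate triplicate co-cultures with each donor, tumour cells alone for spontaneous release, and detergent-lysed tumour cells for maximum release. Include each donor's T cells alone, medium alone and medium with detergent, all at matched volumes.

After subtracting the appropriate blanks, calculate percentage specific lysis as 100 × (co-culture − T cells alone − tumour spontaneous) / (tumour maximum − tumour spontaneous). Average the triplicates and compare siRNAs within donors, giving three biological replicates.

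Consistently higher specific lysis with independent MTHFD2 siRNAs supports a protective role. Higher raw release that disappears after correction points to an effect of knockdown alone. Similar lysis, with control killing measurable but below saturation, gives no evidence of protection under these conditions.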